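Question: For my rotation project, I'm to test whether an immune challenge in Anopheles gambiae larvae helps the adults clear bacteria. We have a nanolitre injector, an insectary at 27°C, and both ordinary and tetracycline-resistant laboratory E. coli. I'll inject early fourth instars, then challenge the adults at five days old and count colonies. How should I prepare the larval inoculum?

Best answer: Begin with the timetable, because your treatment and your test fall on opposite sides of a major rebuilding of the body. Across a gap like that, being recognized at the start may not suffice. Something that the host can dismantle may stop acting well before you measure anything.

You may be tempted to kill the bacteria so that they can't turn up in the adults. Yet turning up in the adults is probably how they help, and preventing it would hand you a false negative. In these mosquitoes, heat-killed E. coli does about as little as a sterile wound, while live cells reduce adult loads by around 60–80%. Undegradable beads work too, which points to persistence without proving it.

So keep the inoculum alive. Grow your ordinary, tetracycline-sensitive strain overnight in LB at 37°C, adjust it to an OD600 near 5, and load it fresh. Inject 69 nL, and plate each inoculum to check that this delivers about 34,000 colony-forming units. Challenge with the resistant strain and count on tetracycline, which keeps the larval bacteria out of your numbers. Alongside, run untreated larvae, sterile LB, heat-killed culture, and 1 µm carboxylate-modified microspheres at 0.2% solids, to tell lasting stimulation apart from injury and infection.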